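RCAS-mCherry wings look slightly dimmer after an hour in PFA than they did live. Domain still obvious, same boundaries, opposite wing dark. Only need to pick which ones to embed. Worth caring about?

No. A slight drop in mCherry brightness after PFA is normal, and with a clear domain, unchanged boundaries and a dark opposite wing, you have all you need to choose.

Rinse them in PBS, keep them out of the light and carry on. Take a quick photo of each before embedding, as it helps with orienting the block and finding the domain later. If they're going into wax, pick them before dehydration, which kills much of the fluorescence.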